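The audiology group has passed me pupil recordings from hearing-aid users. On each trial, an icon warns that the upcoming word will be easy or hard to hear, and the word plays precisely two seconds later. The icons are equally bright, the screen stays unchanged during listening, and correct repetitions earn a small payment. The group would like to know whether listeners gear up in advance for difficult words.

With timing this predictable, listeners probably gear up at the last instant. Their slow pupils could then be widening at different rates while baseline-corrected averages still look alike.

So I will compare least-squares slopes of diameter against time, one per listener and difficulty, spanning roughly 700 ms before the word to 300 ms into it. Word processing barely reaches the pupil that early. A steeper climb before hard words would suggest extra preparation. This window may not transfer to listening, so I will fix its start at the pooled trace's final upturn, then test neighbouring windows.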